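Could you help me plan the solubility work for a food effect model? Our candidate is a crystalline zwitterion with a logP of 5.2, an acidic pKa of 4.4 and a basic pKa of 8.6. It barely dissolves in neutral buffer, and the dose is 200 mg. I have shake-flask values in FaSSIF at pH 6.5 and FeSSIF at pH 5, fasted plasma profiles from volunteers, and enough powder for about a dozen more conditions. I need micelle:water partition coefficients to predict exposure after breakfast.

The usual approach is to fit your two existing values, but neither medium contains the fatty acids found in the gut. Oleic acid can roughly halve the fasted solubility of a lipophilic zwitterion, so that fit may overpredict fasted exposure and understate the effect of breakfast. The evidence is limited to one compound, so measure the direction for yours.

1. Prepare fasted medium with 3 mM taurocholate and 0.75 mM phosphatidylcholine, and fed medium with 15 mM and 3.75 mM. Make a second version of each containing oleic acid and cholesterol, at 0.53 and 0.027 mg/mL for fasted and 6.5 and 0.72 mg/mL for fed. Combine ethanolic stocks, evaporate, and redisperse in phosphate buffer, or acetate for pH 5.

2. Measure both fasted media at pH 6.5 and both fed media at pH 5, 6.5 and 7, because the lipids can lower fed solubility at one pH and raise it at another. Record final pH, and choose dilutions that accommodate fivefold changes either way. Spend leftover powder on oleic acid alone.

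3. Fit S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W). S0 and Si are the neutral and ionized aqueous solubilities, Kn and Ki their coefficients, B the bile salt molarity, and W is 55.6 M. Start with fasted pH 6.5 and fed pH 5. Above all, fit the standard and supplemented pairs separately, since the equation cannot distinguish their compositions.

4. Inspect the residuals, especially the fasted one, and use the other pH values to show where the fit fails. If S0 is unquantifiable, test a range of assumed values.

5. Simulate both prandial states with each set. Favour the supplemented set provisionally, and test it against your fasted plasma profiles. Fed agreement cannot validate it if fed absorption is permeability-limited.

6. Measure cell permeability in fasted and fed media at matched pH, below saturation. If more micelles increase it, consider driving absorption with total concentration.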